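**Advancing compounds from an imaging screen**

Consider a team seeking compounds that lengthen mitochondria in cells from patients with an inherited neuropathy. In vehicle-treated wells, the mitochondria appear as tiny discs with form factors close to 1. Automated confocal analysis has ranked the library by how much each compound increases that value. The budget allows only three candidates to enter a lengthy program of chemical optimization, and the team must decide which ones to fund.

Advance a compound only after an independent measurement shows that it makes mitochondria longer. The ranking rewards any increase in perimeter²/(4π × area). When the starting shape is a disc, that includes buds, constrictions and touching fragments, so a compound that causes further fragmentation could head the list. Filtering by aspect ratio will not reliably remove it.

Use the raw images to shortlist wells containing smooth tubules. Repeat those treatments and the vehicle control in several cultures, and fix them for transmission electron microscopy at the screening time point. Determine the maximum Feret diameter, the longest distance across an outline, for some 100–150 profiles per condition. Assess complete distributions and culture means, since sectioning angle affects every value.

Fund candidates that combine longer profiles with continuous tubules. Set aside those whose profiles shrink, however high they ranked, because that pattern supports fragmentation. How often screens are misled in this way is not well established, but plotting size change against form factor change will show whether the shortlist was affected.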